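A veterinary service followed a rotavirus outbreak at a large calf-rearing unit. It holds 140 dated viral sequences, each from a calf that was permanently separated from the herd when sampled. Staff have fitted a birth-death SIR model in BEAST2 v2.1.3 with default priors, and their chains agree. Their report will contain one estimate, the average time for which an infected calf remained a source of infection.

Infections end through removal, at rate γ, or sampling, at rate ψ. Competing rates add, so mean duration is 1/(γ + ψ).

Population size N and per-pair transmission β are where this setup can err, running roughly fivefold high and tenfold low. Estimating those calls for approximate Bayesian computation with a tree-shape kernel. Neither enters this formula, however, and BEAST2 estimates γ and ψ better.

Therefore, calculate the duration for each existing posterior draw and report its median and credible interval. Findings vary among labs, so confirm recovery on simulated alignments.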